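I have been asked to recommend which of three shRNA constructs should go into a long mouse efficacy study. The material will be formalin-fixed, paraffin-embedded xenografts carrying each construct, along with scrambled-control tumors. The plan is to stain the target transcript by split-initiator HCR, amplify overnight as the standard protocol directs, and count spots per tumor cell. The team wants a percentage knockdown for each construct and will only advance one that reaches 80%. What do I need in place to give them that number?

My answer rests on the low counts, where a few false spots matter most. If overnight amplification at the standard 60 nM of each hairpin adds nonspecific signal in these blocks, I will understate knockdown. Supposing true counts of 20 and 2, four extra spots per cell would turn 90% into 75%.

So I will first compare 60 with 6 nM on adjacent scrambled-control sections, each concentration with and without probes. Another section gets no hairpins, to show the tissue's own fluorescence. I will also probe a target-negative tumor, if we have one, for off-target signal.

If surplus hairpins are sticking or polymerizing unprompted, dilution should mainly remove false spots. If stray probes are setting them off, real and false spots could fade together. I therefore need to watch the positive sections as closely as the blanks.

For one slide at 6 nM, I need 0.2 µL of each 3 µM hairpin, against 2 µL for 60 nM. Each hairpin is heated separately to 95 °C for 90 seconds and rested for 30 minutes at room temperature, away from light. Meanwhile, the probed and washed sections spend 30 minutes in amplification buffer. I then mix the hairpins into 100 µL of buffer and leave this on the section under a coverslip for 12 to 16 hours, dark and at room temperature. Four washes in 5× SSC with 0.1% Tween 20 follow, lasting 5, 15, 15 and 5 minutes.

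Quenching and imaging must match throughout. If autofluorescence gets past the quencher, I can drop cells that glow in an unused channel. I will report relative counts, since molecules per cell would need independent validation.

Clean controls at 60 nM, together with lost signal at 6 nM, would keep me on the standard recipe. Two poor results would send me to 20 nM or fewer hours at 60 nM. Provided 6 nM retains the real spots with little background, I will score all three constructs there.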